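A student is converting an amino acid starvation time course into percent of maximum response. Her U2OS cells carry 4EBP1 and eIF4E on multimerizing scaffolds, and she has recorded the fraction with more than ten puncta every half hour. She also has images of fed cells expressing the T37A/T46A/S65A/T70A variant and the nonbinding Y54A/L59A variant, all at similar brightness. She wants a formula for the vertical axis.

Puncta require enough binding-competent 4EBP1 to connect the scaffolds. In a simple model, let a be the probability that the four major sites permit binding, and b the probability that all other regulated sites do. The punctate fraction is then P = f(ab), where f rises with binding at fixed expression.

Four alanines set a = 1, giving f(b). If mTORC1 keeps b below one in fed cells, this falls short of f(1) unless the readout is saturated. Inhibition raises b, so the mutant gains puncta. It consequently provides neither a ceiling nor a valid counter-screen.

Because the sites behind b are unmapped, she should change every serine and threonine to alanine, setting both terms to one. Replacing RAIP with alanines is a less established alternative. With this construct as "on" and Y54A/L59A as "off", the formula is:

Percent response = 100 × (P − P_off)/(P_on − P_off).

The extra sites are inferred, and labs have had differing results. She should test both alanine constructs with and without 50 nM Torin1 for about 12 hours, accepting a ceiling only if it stays equally high.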